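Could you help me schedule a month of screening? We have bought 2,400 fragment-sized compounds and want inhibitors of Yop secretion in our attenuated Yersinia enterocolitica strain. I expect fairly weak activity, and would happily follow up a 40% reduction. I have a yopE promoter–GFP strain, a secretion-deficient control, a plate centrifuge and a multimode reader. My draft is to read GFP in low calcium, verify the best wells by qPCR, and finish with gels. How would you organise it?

I would make secretion itself the first measurement on all 2,400 compounds. GFP and qPCR both depend on a secretion block feeding back on transcription, and that appears to take about 70% inhibition or more. Your 40% inhibitor could look inactive in both, however generous the cutoff. Rescue of growth in low calcium is also indirect and is an unproven backup.

In week one, obtain a YopM–β-lactamase strain and calibrate. Run dilutions of known inhibitors, including a partial blocker, and plot enzyme signal and GFP against secreted bands on gels. The 70% figure comes from very few compounds, so these curves are your check on it.

In week two, screen everything. Start with cells pregrown in low calcium at 26 °C, at 25 µl per well in 384-well plates. Add compounds to about 50 µM and shift to 37 °C for two hours. Pellet the cells, transfer 10 µl of supernatant into 10 µl of 500 µg/ml nitrocefin, wait 30 minutes, and record absorbance (A) at 490 nm. Correct for cell density and score 1 − (A_compound − A_null)/(A_vehicle − A_null). Derive your threshold from replicate variation, replicating enough to see about 30% inhibition. Normal GFP must never disqualify a repeatable hit.

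In week three, discard compounds that harm the bacteria or inhibit β-lactamase itself. Verify the remainder on gels of native secreted proteins, covering translocators as well as effectors because their inhibition can differ.

In week four, use GFP for classification. Where it falls, repeat at 37 °C with high calcium to remove feedback, using an lcrF deletion to demonstrate room for a decrease. A fall only in low calcium suggests feedback. A fall in both suggests altered expression, so examine unrelated genes and virulence plasmid copy number. Finish with host cell translocation and toxicity tests, remembering that only a cell-based primary screen would discover translocation-only blockers.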